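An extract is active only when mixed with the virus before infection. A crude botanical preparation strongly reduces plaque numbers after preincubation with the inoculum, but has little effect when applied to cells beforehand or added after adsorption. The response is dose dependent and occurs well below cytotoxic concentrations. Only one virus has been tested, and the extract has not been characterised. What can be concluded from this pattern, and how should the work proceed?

The pattern suggests that the extract acts directly on virions, either inactivating them or blocking their attachment proteins. It does not yet establish specificity or therapeutic potential, and tannins commonly behave this way. Against enveloped viruses, so can traces of pheophorbide A, a chlorophyll breakdown product.

First, preincubate concentrated virus with extract, then dilute at least a hundredfold, to below the active concentration, before titrating. Include a vehicle control and one with extract added only at dilution. Persistent loss of titre supports inactivation, while recovery suggests reversible binding.

For green material and an enveloped virus, quantify pheophorbide A by HPLC. It may not matter in every assay, so run a curve of the pure compound in yours. Inhibition beyond what its content predicts, at doses below saturation, suggests other actives.

Next, deplete polyphenols with PVPP or polyamide and retest. If unexplained activity survives, pursue bioassay-guided fractionation with LC-MS profiling. If it disappears, tannins or other phenolics are likely responsible.

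Finally, compare enveloped and non-enveloped viruses, with and without serum. Activity confined to enveloped viruses points towards the envelope or its glycoproteins, and suppression by serum suggests nonspecific protein binding.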